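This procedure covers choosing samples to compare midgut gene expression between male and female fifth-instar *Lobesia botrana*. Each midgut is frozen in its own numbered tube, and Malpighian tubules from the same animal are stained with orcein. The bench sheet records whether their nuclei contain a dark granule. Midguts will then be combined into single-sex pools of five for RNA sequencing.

The tempting shortcut is to pool every larva without a granule as male. However, this W chromatin body, though clear in third instars, can be undetectable in large fifth-instar nuclei. Females would enter the male pools and blur the expression differences.

1. Identify testes or ovaries while removing each midgut, and assign sex from them. This matters most, because the question requires an age at which even excellent slides can mislead.
2. For midguts already frozen, accept a consistent granule as female, however small. Its presence remains informative.
3. Mark negatives without a gonad record as undetermined, and keep them out of the pools, since pooling cannot be undone. Collect replacements of both sexes, as granule-positive females may be unrepresentative.
4. Search smaller nuclei on old slides if material is scarce. This may recover some females, but it is untested and cannot confirm a male.
5. Check the gonad records before pooling, even when the groups are equal in size. Neither a balanced ratio nor a statistical correction establishes the sex of a particular animal.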